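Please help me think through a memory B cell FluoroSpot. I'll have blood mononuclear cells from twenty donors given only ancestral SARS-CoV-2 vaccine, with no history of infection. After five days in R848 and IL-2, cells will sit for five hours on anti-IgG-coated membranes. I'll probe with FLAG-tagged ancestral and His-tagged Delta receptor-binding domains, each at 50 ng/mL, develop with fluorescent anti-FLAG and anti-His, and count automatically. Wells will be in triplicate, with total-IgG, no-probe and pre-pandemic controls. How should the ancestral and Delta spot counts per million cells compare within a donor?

Each strain has its own tag and detection reagent, so a weaker anti-His channel could look like poorer Delta recognition. However, you are counting spots, and each is a concentrated deposit of one cell's antibody. A moderate difference in brightness changes the count only for spots near threshold. With working reagents and thresholds set for each channel against your negative wells, that should mainly affect the faintest spots and leave the overall pattern intact. A tag swap would be needed if you wanted to put a precise figure on a small gap.

Expect Delta counts per million cells to be close to ancestral counts or modestly lower within each donor. Delta's receptor-binding domain differs at only two positions, L452R and T478K, so most vaccine-induced memory clones should still bind it. Most spots should carry both colours, a minority should be ancestral-only, and Delta-only spots should be rare. Absolute frequencies will vary widely between people, so use each donor's background-subtracted Delta-to-ancestral ratio, which should sit near or somewhat below one.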